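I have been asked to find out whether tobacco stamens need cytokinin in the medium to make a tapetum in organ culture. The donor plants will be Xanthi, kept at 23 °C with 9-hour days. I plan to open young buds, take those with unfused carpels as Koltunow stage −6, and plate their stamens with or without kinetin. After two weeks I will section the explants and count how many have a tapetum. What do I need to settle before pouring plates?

Everything depends on the explants having no tapetum when I plate them, and an open pistil can't promise that. In Xanthi grown this way, the inner tapetum forms before the carpel tips fuse, and it can be about two days ahead. A bud can be −6 by its pistil and −5 by its anthers. I could end up crediting the medium with a layer made on the plant.

So I need a starting section for every donor bud. I'll fix one anther at excision and divide the other four stamens between the media. Carpel fusion, inner tapetum and outer tapetum each get their own column. Looking only for the outer layer would mislead me, since buds with nearly closed tips have the inner one alone.

Could I save work by measuring pistils? That would put the buds in rough order, but length lingers near 0.6 mm just when the inner tapetum appears, so I have no proven cutoff.

I'll count an explant in the test of tapetum initiation only if its fixed sister anther lacks both layers.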